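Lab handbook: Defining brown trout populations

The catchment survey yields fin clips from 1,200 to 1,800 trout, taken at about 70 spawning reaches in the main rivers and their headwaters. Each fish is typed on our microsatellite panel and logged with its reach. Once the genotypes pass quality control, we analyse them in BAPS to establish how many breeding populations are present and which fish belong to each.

1. Fix the fish, loci and likelihood model for all runs, so that log marginal likelihoods (logML) are comparable.
2. Cluster by reach, ten times at maximum K = 30. This smaller search supplies a reference logML that fish-level clustering can always equal in principle.
3. Cluster by fish, with replicates, and reject results below the reference even when unanimous. Maximum K also sets the fineness of the initial split, so an apparently ample value can repeatedly lose small, weakly diverged headwater populations.
4. Step the maximum through 100, 300, 500 and 800 until logML flattens at or above the reference. Flattening below it is a stalled search. These values are only lightly tested, so adjust them by score.
5. Where possible, also initialize from the reach partition, because it may already contain the small groups.
6. Retain the highest scorer and compare memberships across routes before estimating admixture. Screen for siblings, which can mimic populations.
7. Record every maximum and both sets of scores, since none of this proves that the optimum is global.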